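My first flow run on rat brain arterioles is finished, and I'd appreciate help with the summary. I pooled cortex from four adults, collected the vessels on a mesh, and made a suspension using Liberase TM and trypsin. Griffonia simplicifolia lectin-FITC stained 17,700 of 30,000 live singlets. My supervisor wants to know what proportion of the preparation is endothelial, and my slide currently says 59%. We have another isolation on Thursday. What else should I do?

Relabel the slide "Lectin-positive cells, presumptive vascular smooth muscle: 59%". You do not have an endothelial count yet. The lectin stains mouse brain endothelium, but with your tissue and enzymes it appears to bind smooth muscle and skip the endothelial cells. Your real endothelial share could be half that figure or less.

On Thursday, add anti-CD31-PE and anti-CD11b-APC to the lectin and viability stains. Look first at FITC against PE, because experience varies among labs and you need to see the pattern in your own hands. Two separate single-positive clouds support the new label, whereas a large double-positive cloud means the lectin is insufficient by itself.

Give your supervisor 100 × CD31-positive, CD11b-negative cells ÷ live singlets. For smooth muscle, replace the numerator with lectin-positive cells that lack both antibody labels.

Before dropping the word "presumptive", sort that population for quantitative RT-PCR alongside whole cortex and the antibody-positive cells. It should show higher Acta2 and Myh11, with reduced endothelial, myeloid, glial and neuronal markers.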